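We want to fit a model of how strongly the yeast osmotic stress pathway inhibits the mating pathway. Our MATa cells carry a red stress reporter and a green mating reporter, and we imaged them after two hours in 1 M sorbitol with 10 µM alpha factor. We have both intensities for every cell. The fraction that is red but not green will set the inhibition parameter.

Let d be the dead fraction, q the probability that a dead cell looks red-only, and p that probability for survivors. You observe dq + (1 − d)p, but the model needs p. Dead cells stop making reporter and can fluoresce red, so q may be large. Expect d near one-third with sorbitol plus pheromone, enough to mimic inhibition. Repeat with 0.75 M KCl, where d should be nearer one in twenty. Because strains may differ, measure d under the combined treatment with 0.01% methylene blue. Exclude dead cells independently of the reporters, then fit.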